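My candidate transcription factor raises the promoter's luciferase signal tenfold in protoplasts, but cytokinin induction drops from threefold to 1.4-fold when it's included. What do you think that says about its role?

It suggests that the factor activates the promoter, directly or indirectly, but doesn't yet place it in the cytokinin pathway. Taking the untreated reporter as 1, cytokinin moves it from 1 to 3 without the factor and from 10 to 14 with it. The hormone still adds at least as much signal, so the smaller fold change isn't evidence of inhibition.

My first reading is two roughly additive inputs. Alternatively, the factor works within the pathway and overexpression largely bypasses the need for hormone, as can happen with type-B ARRs. The promoter may also simply be nearing its ceiling.

I'd titrate the effector plasmid over a hundredfold range, with and without 100 nM trans-zeatin, keeping total DNA constant with empty vector. Look at doses that give only two- or threefold activation. A constant increment from cytokinin favors independent inputs, whereas a much larger one suggests cooperation. Check the raw counts of your normalizer too, since an effector that lowers them inflates apparent activation.

If you rest the cells overnight, luciferase built up before treatment may also hide some induction, especially with an activator present. Try adding cytokinin about seven hours after transfection. That's a starting point for Arabidopsis suspension protoplasts and may differ in your cells, so run your usual timing alongside.

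Then test the factor in ahk2 ahk3 or arr1 arr10 arr12 protoplasts, if you're in Arabidopsis, or dampen signaling by coexpressing ARR22 (type-A ARRs such as ARR7 may fail to block an overexpressed type-B). Undiminished activation would put it downstream or in parallel. The best evidence that cytokinin needs it would be loss of induction in a knockout, or after mutating its binding sites in the promoter.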